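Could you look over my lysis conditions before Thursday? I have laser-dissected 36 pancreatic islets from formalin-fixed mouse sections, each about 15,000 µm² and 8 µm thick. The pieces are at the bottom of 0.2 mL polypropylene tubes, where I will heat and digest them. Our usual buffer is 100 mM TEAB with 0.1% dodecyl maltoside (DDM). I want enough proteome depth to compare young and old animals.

Keep your usual buffer, including the DDM. Detergent can cost identifications when fixed tissue is digested in droplets hanging from a Teflon chip, where there is probably little adsorption to prevent. There, 13 µL of plain 25 mM TEAB is the better start. Your islets will be digested against polypropylene, which readily binds scarce proteins and peptides, so DDM has a useful job to do.

Experience with detergent differs among laboratories, so confirm your depth on a few spare islets alongside a reagent blank. Then process both age groups identically.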